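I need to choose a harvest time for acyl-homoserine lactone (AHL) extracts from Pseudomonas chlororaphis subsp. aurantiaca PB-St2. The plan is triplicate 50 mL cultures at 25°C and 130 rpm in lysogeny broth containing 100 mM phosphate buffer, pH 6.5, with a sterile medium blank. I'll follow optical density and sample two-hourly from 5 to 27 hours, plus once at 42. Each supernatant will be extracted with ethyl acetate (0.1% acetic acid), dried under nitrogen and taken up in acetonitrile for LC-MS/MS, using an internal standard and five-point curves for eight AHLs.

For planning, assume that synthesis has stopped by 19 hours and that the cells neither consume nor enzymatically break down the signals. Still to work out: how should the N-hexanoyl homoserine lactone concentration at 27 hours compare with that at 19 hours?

LC-MS/MS measures the intact lactone. The ring-opened form is 18 mass units heavier, so chemical hydrolysis could lower the signal without any bacterial degradation. With synthesis stopped and biological removal excluded, this is the main remaining route of loss.

Growth on the amino acids in lysogeny broth releases ammonia and can push unbuffered cultures above pH 8, where hydrolysis over eight hours would be substantial. Here, however, 100 mM phosphate at pH 6.5 can absorb a few tens of millimoles of base per litre while remaining near neutrality. At that pH and 25°C, the half-life of N-hexanoyl homoserine lactone is roughly days, whereas halving the signal would require a half-life of eight hours. The likely loss is around 5–15%, as a rough estimate. Acidified extraction limits further opening, and a pH reading of the late cultures would confirm that the buffer held, which the sterile blank cannot show.

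The concentration at 27 hours should therefore be about the same as at 19 hours, perhaps slightly lower and possibly within assay scatter. Either time should give a comparable harvest, and under the stated assumptions there is nothing to gain by waiting beyond 19 hours.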